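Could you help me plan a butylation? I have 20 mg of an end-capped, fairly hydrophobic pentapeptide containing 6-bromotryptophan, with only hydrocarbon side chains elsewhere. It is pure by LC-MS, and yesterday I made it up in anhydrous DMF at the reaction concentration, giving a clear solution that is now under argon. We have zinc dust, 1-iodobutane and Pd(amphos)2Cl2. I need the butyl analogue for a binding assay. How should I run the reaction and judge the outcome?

Go ahead with a one-pot Negishi coupling in neat DMF. Hydrophobic pentapeptides tend to stall and lose bromine when they dissolve poorly in DMF, and that is when a DMF-rich mixture with DMSO helps. Yours already gives a clear solution at the reaction concentration, so you have no reason to change solvent.

1. Activate the zinc by stirring it in 2% aqueous HCl for about four minutes to remove surface oxide. Wash it quickly with water, ethanol, acetone and dry ether.
2. Dry it under vacuum at 100 °C for one hour and store it under argon. Redry it for 30 minutes before use. Take particular care here, because water destroys the organozinc reagent.
3. Degas your peptide solution with argon for 30 minutes.
4. Put 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 in a vial under argon.
5. Add a little dry, degassed DMF, four equivalents of 1-iodobutane and then the peptide solution.
6. Purge for five minutes, seal the vial, and stir vigorously at 40 °C for 24–48 hours so that the zinc stays suspended.
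7. Cool the mixture, centrifuge it and keep a small sample of the supernatant for analysis. Purify the rest by reversed-phase HPLC.

Analyse the crude sample by LC-MS at 220 nm. Integrate the product, the starting bromide and the debrominated peptide separately. The last lies 78 Da below the bromine-79 starting material. Disappearance of bromide alone can mislead you, because debromination consumes it too.

Aim for roughly 80–90% product and under 10% debromination, although individual peptides vary. If you fall well short, examine the dryness of the zinc and solvent before adding more reagents. Finally, confirm the purity by NMR before the binding assay, since LC-MS can miss impurities.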